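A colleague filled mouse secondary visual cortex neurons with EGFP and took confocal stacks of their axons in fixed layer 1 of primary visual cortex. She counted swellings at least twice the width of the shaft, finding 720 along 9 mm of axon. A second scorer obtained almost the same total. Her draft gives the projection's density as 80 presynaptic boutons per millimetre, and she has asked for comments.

First establish how the marked swellings correspond to synapses in these particular axons. Register a subset to volume electron microscopy using vessel branch points, verify the tracings, and examine their full length. The swellings give p, the fraction that are synaptic. Adding the sites found between them gives s, the fraction of all presynaptic sites that confocal scoring caught. The density is then 80 × p / s per millimetre, with an interval reflecting both fractions and variation among axons or animals.

Her existing safeguards cannot replace this. Two people looking at the same fill share its bias. Wider swellings are more often synaptic, but width guarantees nothing, and a stricter cutoff misses more real sites.

She might lose around a third of her swellings and regain an unknown number of shaft synapses. Experience varies between laboratories, so only her own measurement can say.

If she cannot calibrate, the draft should read "80 varicosities per millimetre" and add a sensitivity range. For example, assuming p of 0.5–0.9 and s of 0.75–1 yields 40–96 boutons per millimetre.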